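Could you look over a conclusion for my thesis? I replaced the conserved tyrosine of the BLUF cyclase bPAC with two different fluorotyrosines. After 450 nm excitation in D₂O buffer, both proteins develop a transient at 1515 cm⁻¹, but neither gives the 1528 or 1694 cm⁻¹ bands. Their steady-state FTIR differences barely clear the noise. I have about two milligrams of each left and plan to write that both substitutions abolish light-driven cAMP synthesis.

Spend that protein on turnover measurements under continuous light, because either variant could retain roughly normal kcat/KM. A yield too small to see after one pulse can build a substantial lit population when recovery takes seconds. Your FTIR cannot close that gap, since protein that is already lit-like in darkness disappears in the subtraction.

1. Compare dark and continuously illuminated visible spectra. Treat even a partial flavin red shift as encouraging.
2. Assay both variants and wild type under a steady LED, following pyrophosphate-coupled NADH oxidation at 340 nm.
3. Measure absolute dark rates, looking for elevation above wild type.
4. Titrate ATP and fit v = kcat[E][S]/(KM + [S]). Give both constants alongside their ratio.
5. Confirm with reactions quenched before you add coupling reagents.

Nobody knows how often these spectra mislead, and phenol pKa will not decide it for you, because fluorination also alters reduction potential. For now, write: "No light state was detected by time-resolved infrared, and FTIR changes were small. Activity under sustained illumination remains to be determined."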